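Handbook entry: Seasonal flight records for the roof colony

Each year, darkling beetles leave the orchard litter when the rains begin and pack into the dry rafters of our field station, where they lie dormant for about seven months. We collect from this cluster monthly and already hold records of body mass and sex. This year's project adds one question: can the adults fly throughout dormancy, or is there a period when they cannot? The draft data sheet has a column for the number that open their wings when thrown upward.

1. **Test the beetles on a wet earthen tile standing in water, instead of relying on a throw.** Dormant beetles with working wings may ignore being tossed, so the draft sheet could fill with zeros for a colony that can fly. They still avoid wetness, which gives them a reason to leave. Lamps and food are poor alternatives because they may ignore those too.

2. **Make flight the way out.** Put the tile in a plastic tray and pour in water until it is half covered. Keep the exposed surface wet, with water on every side and no contact with the walls. A beetle that can walk away has no need to fly.

3. **Run a pilot with dormant animals.** What moves an active beetle may not move a dormant one. Toss one batch and put another on the tile, accepting flight in either as proof of ability. There is no established waiting time, so set a cutoff well beyond the slowest takeoff.

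4. **Place about 20 randomly collected beetles on the tile and leave them alone.** Neighbors may set each other off, so run them singly if you need independent observations.

5. **Count those that fly, stay or enter the water separately.** Write "no flight" for those that stay, since they may simply be unwilling.

6. **Repeat monthly until after arousal.** Report fliers out of the number tested. Hold the cutoff, water level and time of day constant so that months are comparable.

7. **Follow up any zero.** Check the tray with active beetles when available and try another escape stimulus. Some diapausing beetles do lose their flight muscles, but that claim requires dissection.

The pilot matters because support for this method is qualitative and limited to one tropical species. It shows takeoff rather than endurance, and it misses an unknown share of capable fliers.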